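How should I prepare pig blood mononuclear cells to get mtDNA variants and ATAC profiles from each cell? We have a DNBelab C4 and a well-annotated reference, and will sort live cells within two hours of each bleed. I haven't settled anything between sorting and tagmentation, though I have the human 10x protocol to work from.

Best answer: People tend to worry about stray DNA from dead cells in livestock samples, but your prompt live sort largely removes that concern.

The larger risk is adapting a method across instruments. A step that stabilizes cells by locking protein to DNA may suit the original enzymes and conditions, yet hold back their replacements.

Copying your template protocol would mean using formaldehyde. On C4, that leaves mtDNA at less than a fifth of fragments in cell lines, possibly through crosslinks obstructing droplet PCR. I'd suspect the same in pig cells, and you might wrongly blame the species.

Start with methanol, which on C4 gives severalfold more mtDNA and better transcription start site enrichment. Hold washed cells in 1 mL of precooled absolute methanol on ice for 10 minutes, then wash in cold PBS. Permeabilize for 10 minutes on ice in buffer containing 0.1% NP-40, without Tween-20 or digitonin. Mouse spleen gives about half mitochondrial fragments this way, but measure the pig figure in a pilot before ordering your sequencing.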